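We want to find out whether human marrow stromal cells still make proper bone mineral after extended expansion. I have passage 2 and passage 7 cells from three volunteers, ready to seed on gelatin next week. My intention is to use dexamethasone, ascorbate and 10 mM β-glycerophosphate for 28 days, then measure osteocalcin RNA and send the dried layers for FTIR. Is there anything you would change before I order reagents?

Order sodium phosphate instead of β-glycerophosphate, and add 3 mM from a pH 7.4 stock. The ester delivers an amount that depends on the volunteer's enzyme activity, the stage of differentiation and your feeding schedule. Since osteocalcin responds to phosphate, unequal delivery could masquerade as a passage effect.

FTIR alone can pass precipitate as bone. Add colorimetric assays of acid-extracted calcium and phosphate, and distrust layers whose molar ratio falls far beneath 1.63.

Published experience is inconsistent, so test used medium from both passages to confirm similar, stable phosphate levels.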